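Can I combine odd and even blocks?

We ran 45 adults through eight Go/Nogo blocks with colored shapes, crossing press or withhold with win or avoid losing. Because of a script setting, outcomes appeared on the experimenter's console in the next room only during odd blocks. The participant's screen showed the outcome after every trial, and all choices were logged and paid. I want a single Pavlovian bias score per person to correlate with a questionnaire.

The usual first move is to pool the blocks and calculate one score, and that is right here.

Alternating blocks need separate treatment when participants themselves stop seeing outcomes. They may then feel less control or become more careful, pressing less for loss cues in particular, so that measured bias rises even while accuracy improves. Your participants saw an outcome on every trial. The only thing that alternated was a display in another room, which changed nothing about their task.

Go ahead and find each person's proportion correct in the four conditions across all eight blocks. Add go-to-win and nogo-to-avoid, then subtract go-to-avoid and nogo-to-win. A positive result means that they did better when the required action matched the pull of the cue. Correlate that value with your questionnaire as planned.

As with any learning task, look over the condition means and learning curves, and check the scatterplot for outliers. You need no odd-versus-even term, and you can describe the experiment as having feedback throughout.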